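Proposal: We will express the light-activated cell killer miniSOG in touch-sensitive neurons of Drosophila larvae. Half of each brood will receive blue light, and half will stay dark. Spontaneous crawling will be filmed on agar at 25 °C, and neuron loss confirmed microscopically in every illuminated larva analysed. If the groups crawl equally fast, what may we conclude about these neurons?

Review: Most readers would worry that the neurons survived, but your inspection of every larva answers that.

My concern is that the only reference animals have themselves been engineered. Whenever a baseline receives something that pushes in the treatment's direction, the comparison loses that much of the effect. In psychology, a supposedly neutral nature video watched alone in dim light makes viewers feel detached, and so makes a deliberate method of inducing detachment look weak.

Your dark larvae all express miniSOG in the cells under study. Should that already hamper them, killing the cells might add little, and you would report as unnecessary neurons that really matter. Equal speeds would show only that illumination added no detectable change.

There is a precedent in C. elegans, where miniSOG in touch neurons can impair crawling in darkness, so that lit and unlit siblings may be equally defective. Its cause is unknown, results vary between laboratories, and for flies I can only suspect it. Please check by adding background-matched, transgene-free larvae, both lit and dark, and comparing the dark groups first. Worms reveal the slowing best as undisturbed hermaphrodites on food, so establish suitable larval conditions with a known slow strain. If dark carriers lag, try a lower-expression line before interpreting a null.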